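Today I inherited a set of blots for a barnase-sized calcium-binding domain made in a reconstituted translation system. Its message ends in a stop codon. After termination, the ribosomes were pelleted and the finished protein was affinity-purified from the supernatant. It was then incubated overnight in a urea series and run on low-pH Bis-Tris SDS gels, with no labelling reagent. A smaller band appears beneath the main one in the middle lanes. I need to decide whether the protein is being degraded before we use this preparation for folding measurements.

I'll treat the smaller band as probable proteolysis and test it in the normal way.

A lower band at intermediate urea would have another explanation if I were looking at stalled chains. Peptidyl-tRNA can migrate faster on these gels after such an incubation, and RNase A digestion brings the lanes back into line. But this protein was released at a stop codon and purified before it met urea. It carries no tRNA, so that explanation is out and an RNase series would tell me nothing.

Degradation makes sense here. Moderate urea can loosen a substrate while leaving a contaminating protease active, and higher concentrations may disable the protease too.

I'll measure both bands at their usual heights on an unsaturated exposure and calculate smaller/(smaller + full-length). Then I'll repeat one affected urea concentration as a time course, with and without protease inhibitors. A fragment that accumulates with time and is suppressed by inhibitors would confirm cleavage. In that case I'll purify the protein further before anyone measures its folding.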